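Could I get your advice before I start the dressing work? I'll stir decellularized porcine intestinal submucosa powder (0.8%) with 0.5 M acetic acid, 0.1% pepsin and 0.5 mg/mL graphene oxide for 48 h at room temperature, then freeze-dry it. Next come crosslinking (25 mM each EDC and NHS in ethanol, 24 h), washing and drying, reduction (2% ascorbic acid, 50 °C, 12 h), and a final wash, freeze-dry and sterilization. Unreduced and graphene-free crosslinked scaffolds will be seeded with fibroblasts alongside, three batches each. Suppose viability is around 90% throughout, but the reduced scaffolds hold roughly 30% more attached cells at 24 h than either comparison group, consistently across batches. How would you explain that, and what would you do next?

Let's follow the materials through to the cell count. Pepsin trims collagen's ends but largely spares the helix at room temperature. Graphene oxide, about 6% of the solids, becomes trapped on freeze-drying. EDC ties the network together, and washing removes its by-products. Ascorbate then strips oxygen from the sheets, which mostly stay put.

Could we have turned collagen into gelatin along the way? Neither this graphene loading nor crosslinking in ethanol should unfold much, and the unreduced group shares both. The warm bath deserves more thought, since at roughly pH 2.5 and 50 °C it would melt uncrosslinked collagen. But we crosslink first, which raises thermal stability considerably. Some local loosening is possible, but enough to explain 30% more cells would probably show as shrinkage, softening or mass loss. It is the less likely explanation.

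Next, where does the ascorbate go? Leftovers could reduce tetrazolium or resazurin and imitate extra cells. It is very soluble, though, so thorough washing should leave little, and cell-free blanks or direct nuclear counts would settle that.

Finally, seeded cells attach, drain through or rinse away. Similar viability argues against differential killing, and 24 hours allows little division, so we are mainly measuring attachment and retention.

Our best explanation is therefore that reduction makes a more adhesive surface. Reduced graphene oxide is less charged and more hydrophobic, plausibly changing how serum fibronectin and vitronectin adsorb. We needn't invoke conductivity. Next we confirm reduction by XPS or Raman, compare protein adsorption and pore structure, and examine spreading and focal adhesions at about four hours. We also put a graphene-free scaffold through the same ascorbate bath and drying, expecting little gain, and check its collagen by calorimetry. Then we move on to week-long proliferation and migration.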